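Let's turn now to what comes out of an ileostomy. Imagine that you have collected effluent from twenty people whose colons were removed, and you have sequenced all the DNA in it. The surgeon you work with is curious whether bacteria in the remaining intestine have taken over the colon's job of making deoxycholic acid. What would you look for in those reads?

Look for baiE, and let it decide. You may well see baiA, baiB, baiCD, baiF and baiH, but all five can show up with hardly any product, probably because other bacteria carry lookalikes. Five unreliable witnesses don't make a case. Welcome baiG or baiI as backing, remembering that real producers can lack either. Before you say no, search with references from many carriers, including uncultured Oscillospiraceae. Don't just drop your cutoff, or you'll invite baiE relatives from outside complete operons. The evidence here is slim and comes from stool, so check the effluent's bile acids too.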